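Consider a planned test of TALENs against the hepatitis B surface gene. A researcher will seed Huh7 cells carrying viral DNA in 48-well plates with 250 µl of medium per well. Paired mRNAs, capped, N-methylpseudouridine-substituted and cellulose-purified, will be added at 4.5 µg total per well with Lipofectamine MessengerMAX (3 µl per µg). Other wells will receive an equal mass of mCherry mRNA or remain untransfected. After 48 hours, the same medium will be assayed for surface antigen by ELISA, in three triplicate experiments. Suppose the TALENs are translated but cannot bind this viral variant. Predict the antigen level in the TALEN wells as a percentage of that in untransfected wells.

If the TALENs cannot bind, we get no targeted cutting, so our first thought is 100% of untransfected. But the ELISA measures antigen accumulated in the medium, which also depends on how many cells survive and how well they secrete.

Could the RNA or its product harm them? Capping, modified nucleosides and cellulose purification should keep innate sensing low, and Huh7 cells respond fairly weakly anyway. Off-target cutting by TALENs is also unlikely to be extensive enough to change bulk secretion much.

Now let's work out the delivery dose. We have 4.5 µg of RNA at 3 µl per µg, which means 13.5 µl of MessengerMAX on about one square centimetre of cells. In 250 µl, that is 18 µg/ml RNA and about 5% reagent by volume. A usual 48-well transfection uses roughly 0.25 µg and under 1 µl, so we are around twenty times higher, with no medium change for 48 hours. Clean RNA does nothing to prevent membrane damage from that much cationic lipid. We should expect substantial cell loss and depressed protein synthesis in the survivors. Antigen secreted early or released from dying cells will keep the reading above zero, but is unlikely to replace two days of healthy output.

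The mCherry wells receive the same burden, so they should fall similarly, while the untransfected wells escape it entirely.

Our prediction is therefore well below 100%, at roughly 30% of untransfected, with perhaps 10 to 60% plausible depending on cell density and tolerance. The exact figure needs measuring, but the drop would be transfection toxicity masquerading as antiviral activity, and TALEN wells should be near 100% of the mCherry wells. We should titrate down to roughly 0.1 to 0.5 µg per well with proportionally less lipid, measure viability and secreted albumin alongside antigen, and judge any TALEN effect against mCherry, confirming it by sequencing the target site.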